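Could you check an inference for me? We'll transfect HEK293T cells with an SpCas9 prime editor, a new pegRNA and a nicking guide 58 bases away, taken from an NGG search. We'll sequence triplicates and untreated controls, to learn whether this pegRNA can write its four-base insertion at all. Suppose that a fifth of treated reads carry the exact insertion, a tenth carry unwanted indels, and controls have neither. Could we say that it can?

Your guide came through an all-or-nothing filter, and those tend to exclude weak candidates that really work, so I asked whether anything excluded could change your answer. An NGG search overlooks edit-specific guides at NAG, which can give a useful nick with fewer indels. You may well have missed one, and your guide, which also nicks unedited DNA, may account for many of those indels.

But that omission misleads only when a claim depends on having found the cleanest guide. Yours depends on the exact insertion appearing, and only the pegRNA carries its template. No untested nicking guide could undo that observation.

So use the guide that you have. If the exact insertion appears across replicates and is absent from controls, report that the pegRNA installs it, giving the insertion and indel frequencies for this guide pair.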